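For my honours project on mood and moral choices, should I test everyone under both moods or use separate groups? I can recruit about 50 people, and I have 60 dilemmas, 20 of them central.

Test everyone under both moods, with different dilemmas each time. With 50 people, that gives you 80% power for a within-person effect of about 0.4 standard deviations of the difference scores, whereas two groups of 25 need a large effect, around d = 0.8.

1. Split the dilemmas into two sets of 30, each with 10 central ones, because people remember and repeat their answers. Match the sets on dilemma type and on published or pilot endorsement rates.

2. Run two sessions about a week apart so the first mood doesn't carry over. Counterbalance mood order and set, giving four groups of 12 or 13.

3. Give instructions first, then a validated film clip of about four minutes. Put the central dilemmas early, mixed with some fillers, and refresh the mood halfway.

4. Measure mood before induction, after it and at the end, among filler ratings to disguise your aim. Finish with a cheerful clip, and ask about suspicions after session two.

5. Analyse the choices with a mixed logistic model, including mood and session, with random effects for participants and dilemmas.

If people can't return, use one session with a ten-minute neutral task between moods. Separate groups are better only if pilot participants readily guess the hypothesis or your central dilemmas can't be split into comparable sets.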